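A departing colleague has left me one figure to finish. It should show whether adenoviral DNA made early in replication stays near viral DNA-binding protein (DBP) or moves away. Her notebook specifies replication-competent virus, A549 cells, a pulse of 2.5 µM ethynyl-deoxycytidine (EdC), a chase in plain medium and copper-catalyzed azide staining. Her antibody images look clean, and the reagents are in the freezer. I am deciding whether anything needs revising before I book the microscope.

My one question is whether these cells will get EdC into viral DNA. In HEK293 or HER911, I would expect nearly blank compartments and would switch to vinyl-deoxyuridine with acridine orange–tetrazine detection. Her cells are A549, where EdC at this dose labels adenoviral genomes well, so I'll follow the notebook as written. I'll fix one set immediately after the pulse and another after the chase, then stain both alongside infected cells given no EdC. After subtracting that background, I'll compare the share of click signal overlapping DBP at the two times.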